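Glance at isolated leaf cells after a night in darkness, and you might label a chloroplast membrane protein as soluble. It floats in the chloroplast's interior, probably because membrane insertion needs the proton gradient that light provides. A sound protein can be left halfway when our experimental conditions disable its transport.

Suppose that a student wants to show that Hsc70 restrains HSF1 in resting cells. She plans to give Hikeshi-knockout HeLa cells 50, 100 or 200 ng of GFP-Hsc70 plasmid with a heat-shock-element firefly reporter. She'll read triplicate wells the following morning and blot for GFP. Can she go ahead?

She too has chosen conditions that interrupt a journey, and cargo that stops short can't do its job. Deleting Hikeshi is her version of switching off the lamps: it leaves Hsc70 in the cytoplasm while HSF1 sits in the nucleus. As it happens, the reporter then gets brighter, possibly because the chaperone protects cytoplasmic luciferase. She could mistake a repressor for an activator.

She should change the construct first, because piling up Hsc70 won't overcome the import defect. Have her add a classical nuclear localization signal, keep untargeted and export-tagged versions as controls, and image all three. Restoring Hikeshi, like turning the lamps back on, gives an independent rescue. She can claim repression once HSPA1A and DNAJB1 transcripts drop along with the luminescence.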